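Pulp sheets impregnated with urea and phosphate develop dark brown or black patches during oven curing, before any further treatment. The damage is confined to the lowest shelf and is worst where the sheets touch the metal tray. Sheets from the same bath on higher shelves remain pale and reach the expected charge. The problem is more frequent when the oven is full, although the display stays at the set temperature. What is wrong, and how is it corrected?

The bottom sheets are almost certainly scorching because the tray runs hotter than the set temperature. It absorbs heat from the oven floor and conducts it into the pulp, where phosphate promotes charring. A full load restricts circulation, while the display reports only the temperature at its sensor. The good upper sheets show that the bath is fine.

1. Confirm it by fixing a thermocouple to the bottom tray and another beside the upper sheets during a full run. Watch for overshoot after the door closes.
2. Stop using the lowest shelf, and replace solid trays with PTFE-coated glass mesh on open racks to reduce contact heating.
3. Load fewer sheets in single layers, leaving a few centimetres around the walls and vents. Use the fan if there is one.
4. Preheat fully and dry the sheets before curing, since a cold, wet load keeps the element running hard.

If patches persist, lower the setting by about 10 °C and cure for longer, checking that the charge still reaches its target. A large remaining temperature difference calls for servicing the oven or moving to a forced-air model.

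Discard the scorched sheets, since washing will not reverse the damage, and check the charge of any pale ones from that shelf before pooling them.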